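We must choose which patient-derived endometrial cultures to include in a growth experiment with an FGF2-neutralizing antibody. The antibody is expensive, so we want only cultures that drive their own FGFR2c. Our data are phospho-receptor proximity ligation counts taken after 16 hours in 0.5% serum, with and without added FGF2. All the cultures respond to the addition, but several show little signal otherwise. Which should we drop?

Basal counts reflect background plus activation by available ligand. Starvation can reduce endogenous FGF2, while added FGF2 replaces it. A culture with an interrupted loop can therefore give the same two readings as one without a loop, so these data justify no exclusions.

Remeasure in 10% serum alongside 0.5%, with and without an FGFR inhibitor, and stain unstimulated cells for FGF2 in both. Prioritize cultures showing ligand and inhibitor-sensitive signal in full serum. Check each culture, since evidence for suppression is narrow and some FGF loops elsewhere survive starvation.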